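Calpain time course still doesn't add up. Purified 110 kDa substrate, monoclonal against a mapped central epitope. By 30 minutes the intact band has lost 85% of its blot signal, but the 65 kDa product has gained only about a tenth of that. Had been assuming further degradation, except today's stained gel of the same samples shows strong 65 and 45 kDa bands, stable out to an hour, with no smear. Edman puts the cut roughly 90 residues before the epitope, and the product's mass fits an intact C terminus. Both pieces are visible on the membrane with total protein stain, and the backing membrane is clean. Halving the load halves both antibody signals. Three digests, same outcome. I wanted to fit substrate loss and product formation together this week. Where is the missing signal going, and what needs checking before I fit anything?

The protein is probably all there, with the monoclonal detecting the 65 kDa fragment about tenfold less efficiently. The controls argue against degradation, epitope removal, transfer loss and saturation. Keeping the whole epitope doesn't guarantee equal signal per molecule, even on a denaturing blot, though the reason is uncertain. Two linear signals can still have different slopes.

Before fitting the blot data, blot an equimolar dilution series of uncut and completely digested substrate, verifying amounts by stain. A roughly tenfold slope difference confirms this, and dividing each band's signal by its own slope corrects it. Check the correction on a 50:50 mixture. An antibody against the C terminus would show whether the effect is peculiar to this monoclonal, but needs its own calibration.

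For this week, I'd fit the stained gel, dividing each intensity by molecular weight calculated from the sequence. If intact plus 65 kDa stays roughly constant in molar terms, fit loss and formation together.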